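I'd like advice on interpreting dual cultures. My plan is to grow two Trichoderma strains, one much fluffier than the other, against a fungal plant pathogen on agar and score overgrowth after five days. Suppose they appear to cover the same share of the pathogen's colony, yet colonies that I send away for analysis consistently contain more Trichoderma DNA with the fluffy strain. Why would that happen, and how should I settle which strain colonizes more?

Most people would first rescore the photographs. That is worth doing, since image analysis might catch a small difference that the eye misses. However, even a perfect outline measures neither thickness nor buried growth, so both of your results could be correct.

A strain with thicker aerial growth can colonize more heavily while appearing to cover the same area. This is known, on thin evidence, for fluG-overexpressing T. guizhouense against Alternaria alternata and some Fusarium species, and it may or may not explain your pair. More aerial growth can put more Trichoderma into the pathogen's territory, although spores may also contribute to the extra DNA. Trichoderma can also enter a Fusarium oxysporum colony along the agar, while appearing to stay on top of A. alternata. Whether buried growth explains differences between strains is not established.

I would proceed as follows.

1. Set up three or four plates per strain, plus spares, because sampling destroys the cultures.
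2. Photograph them five days after adding Trichoderma, measure coverage by image analysis, and record sporulation.
3. Harvest the whole pathogen colony from those same plates, including the Trichoderma on top, and extract the DNA. This matters most, because a small plug or a surface scraping leaves some growth out.
4. Count Trichoderma copies by absolute qPCR with a validated assay, specific primers and standards of known copy number. Express the result per colony.
5. If the extra DNA coincides with sporulation, repeat with an earlier harvest before attributing it to hyphae. Dead cells supply DNA as well.
6. To locate the growth, label the fungi with different fluorescent proteins, such as mCherry and EGFP, and examine vertical sections of the contact zone at days 3 and 5. This requires transformed strains and is qualitative.

If the gap holds, report both measures and conclude that the fluffy strain colonizes more heavily, as measured by DNA, despite similar coverage.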